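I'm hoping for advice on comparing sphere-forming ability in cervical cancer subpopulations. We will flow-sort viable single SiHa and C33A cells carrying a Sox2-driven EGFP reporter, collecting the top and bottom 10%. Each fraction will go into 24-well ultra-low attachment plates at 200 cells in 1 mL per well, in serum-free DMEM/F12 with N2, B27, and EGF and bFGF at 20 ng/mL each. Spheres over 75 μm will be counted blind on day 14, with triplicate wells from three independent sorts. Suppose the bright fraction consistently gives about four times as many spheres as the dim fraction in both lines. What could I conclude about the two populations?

If this result were misleading despite clean sorts and blind counts, the likeliest unseen step would be cells joining together after plating. However, 200 cells over roughly 2 cm² gives about one cell per square millimetre. A 75 μm sphere contains roughly 50 to 100 cells, so aggregation alone would consume much of the well's input to make just a few. Occasional merging is likely, particularly if plates are swirled, but a fourfold difference would require markedly different clumping in both lines. That is unlikely at this density in undisturbed plates.

The size cut-off could also miss slower-growing dim colonies. Reaching it takes roughly six or seven doublings in 14 days, so growth rate and survival in suspension can both contribute. These are part of sphere-forming ability as defined here, and they limit only claims about its mechanism.

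The supported conclusion is that reporter-bright cells have about fourfold greater sphere-forming efficiency than reporter-dim cells in both lines under these conditions. This is consistent with enrichment for stem-like cells, but does not establish self-renewal, tumour initiation or a causal role for Sox2. Those would require serial passage from single cells, limiting-dilution transplantation and Sox2 knockdown, respectively.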